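Dear student,

A hurried reader, seeing less urine after a rich milk drink, would declare it the better rehydrator. But poorly absorbed carbohydrate keeps water in the gut, and the usual score, intake minus urine, treats stool losses as water kept. The apparent winner may have no advantage.

Chemists face something similar when attaching polymer to cellulose. Separate crosslinked particles get caught in the product and resist washing, so its spectrum reports far more attachment than occurred. In both cases, an unacknowledged ingredient is booked as the desired one.

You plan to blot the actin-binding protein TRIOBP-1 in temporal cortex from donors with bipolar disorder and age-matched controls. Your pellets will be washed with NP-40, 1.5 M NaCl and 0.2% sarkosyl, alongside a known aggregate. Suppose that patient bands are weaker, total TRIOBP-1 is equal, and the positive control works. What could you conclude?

Your pellet may be just such a mixture, whose changes need not belong to its smaller ingredient. Functional TRIOBP-1 clinging to actin is probably your stool water or trapped particles. Losing it could conceal a gain in aggregates, so "less aggregation" might be backwards. Your control shows only that aggregates are recovered.

A mild pellet can fall by half where aggregates are more common. Write that cytoskeleton-bound protein may be reduced, and that aggregation is unresolved. To resolve it, take fresh portions through 0.5% Triton, 1.6 M sucrose, 16 hours of salt and DNase, and two 0.5% sarkosyl washes. Demonstrate that this removes actin without losing your known aggregate, then score the remaining TRIOBP-1 bands blind.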